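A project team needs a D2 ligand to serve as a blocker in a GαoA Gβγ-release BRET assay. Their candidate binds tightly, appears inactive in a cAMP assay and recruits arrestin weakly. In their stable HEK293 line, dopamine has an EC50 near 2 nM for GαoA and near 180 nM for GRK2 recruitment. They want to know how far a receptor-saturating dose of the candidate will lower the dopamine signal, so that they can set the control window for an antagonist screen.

Dopamine's ninetyfold potency gap signals a large receptor reserve at GαoA.

**1. What will the candidate do alone?**
Expect 95-100% of dopamine's maximum, because even weak agonism can saturate this sensor despite apparent cAMP inactivity.

**2. How much inhibition should the team expect?**
They should expect almost none, since displacing dopamine substitutes another full response. A blocker such as haloperidol should define the window.

**3. What should they verify first?**
Labs report mixed results, so they should test the candidate and aripiprazole individually, up to 10 µM, and compare their plateaus with dopamine's.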